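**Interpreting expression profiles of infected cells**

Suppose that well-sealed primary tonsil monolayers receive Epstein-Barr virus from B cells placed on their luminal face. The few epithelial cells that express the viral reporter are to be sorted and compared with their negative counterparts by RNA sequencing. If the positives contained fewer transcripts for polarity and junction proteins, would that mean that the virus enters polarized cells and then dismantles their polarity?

That profile would not establish either step. In such cultures, rare positives can rest above a monolayer whose barrier is sound, and sorting erases their position. These cells are probably unpolarized and may have been there before exposure, in which case the profile could predate infection. Alternatively, they might have left the sheet after infection, as airway cells do with rhinovirus or measles virus.

Interpretation therefore starts with intact sister cultures. Label nuclei, ZO-1 and CD45, and acquire confocal stacks extending from the filter past the topmost cell. Disregard CD45-positive B cells and trace the monolayer without viewing the reporter. Then examine every positive in both orthogonal planes, keeping separate totals for those sharing the junctional belt, those above it and those that cannot be placed.

Next, look for overlying cells on unexposed inserts, locate positives at earlier times and search apical washes. Positives on top from the outset favor a pre-existing population, unless expulsion precedes visible reporter. A shift from sheet to surface or wash favors entry followed by expulsion. Settle which population is being sorted before attributing its profile to the virus.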